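Protease digestion is used to break blood plasma proteins into peptides. With the enzyme Alcalase, however, small solutes native to or added to the plasma hold down the measured cleavage. Diluting plasma and enzyme together does not cure this, whereas dialysis beforehand relieves it. The general point is that a reaction responds to the whole sample, and an interfering constituent may have to be physically parted from the target.

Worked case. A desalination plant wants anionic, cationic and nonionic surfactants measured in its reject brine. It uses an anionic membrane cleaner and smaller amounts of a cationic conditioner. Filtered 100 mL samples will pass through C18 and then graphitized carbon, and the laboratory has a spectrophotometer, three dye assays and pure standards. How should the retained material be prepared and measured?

A minor target is travelling with a more abundant substance that its standards lack. If that substance hinders detection, the result will be low however carefully it is replicated. Here the cleaner takes the place of the plasma solutes. In seawater extracts, anionics mask cationics, probably by pairing with them and blocking dye binding, so the plant might wrongly declare its conditioner absent. There is also an effect the analogy would not predict: cationics exaggerate cobalt thiocyanate readings of nonionics.

No dialysis is needed to begin separating them, because with seawater C18 favours anionics and carbon favours cationics. Give each cartridge its own vial and 8 mL of acetonitrile. Dry under nitrogen, redissolve in a measured 4 mL of water, and run all three assays on each extract. For each class, multiply each concentration by its extract volume, add the two amounts, and divide by 100 mL. Brine may change retention, so process a mixed standard at the same salinity, and test both extracts for masking with a cationic spike.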